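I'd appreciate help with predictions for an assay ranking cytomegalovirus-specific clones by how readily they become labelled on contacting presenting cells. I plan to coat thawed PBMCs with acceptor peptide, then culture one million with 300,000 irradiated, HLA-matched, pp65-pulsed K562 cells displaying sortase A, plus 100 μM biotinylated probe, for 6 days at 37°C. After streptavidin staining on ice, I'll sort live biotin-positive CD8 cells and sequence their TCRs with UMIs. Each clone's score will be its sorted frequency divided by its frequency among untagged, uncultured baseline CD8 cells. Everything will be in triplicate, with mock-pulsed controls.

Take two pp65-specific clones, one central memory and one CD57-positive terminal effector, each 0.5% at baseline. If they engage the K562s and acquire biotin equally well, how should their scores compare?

Equal labelling would give equal scores only if the clones kept their relative abundance, so I need to consider what six days does. Sortase labelling takes minutes to hours, whereas six days with peptide-pulsed presenting cells is an expansion culture, and the denominator comes from before it.

A million PBMCs contain roughly 200,000 CD8 cells, giving about 1,000 per clone. After a lag of around two days, central memory cells could divide four to six times, yielding roughly 15,000 to 60,000 descendants before losses. CD57-positive terminal effectors generally divide poorly and often die after restimulation, leaving perhaps 300 to 2,000. Just one extra doubling would distort the comparison twofold. UMIs correct amplification bias, and mock-pulsed cultures lack antigen-driven growth, so neither removes this effect.

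Working the other way, the acceptor peptide is applied only once. Five divisions dilute it about thirtyfold, while membrane turnover removes label from both clones. If a cell initially carried roughly a million biotins, that dilution plus tenfold turnover would leave about 3,000, still detectable. Much weaker coating could push the most divided cells below the gate, shrinking or even reversing the gap, but I cannot count on the two biases cancelling.

I expect the central memory clone to score substantially higher, roughly tenfold or more if its descendants remain above the gate, despite identical labelling ability. To rank labelling, I would shorten coculture to a few hours, before division begins, and divide each clone's sorted frequency by its frequency in an unsorted aliquot of the same culture at harvest.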